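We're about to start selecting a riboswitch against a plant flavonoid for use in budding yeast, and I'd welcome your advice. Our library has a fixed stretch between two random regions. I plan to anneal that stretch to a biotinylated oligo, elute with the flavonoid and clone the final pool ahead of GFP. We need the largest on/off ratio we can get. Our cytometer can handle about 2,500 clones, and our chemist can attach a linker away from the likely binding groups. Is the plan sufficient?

Add a column selection alongside it, and reserve most of your screening for that arm's late pools. Your plan, Capture-SELEX, enriches switches efficiently because release rewards a change in structure. But aptamers that fold the fixed stretch into themselves cannot anneal and are washed out, however well they regulate. A ligand column can keep them.

1. Divide the library between the two methods and never mix the arms.
2. Do about seven capture rounds, with five-minute elutions in roughly 100 µM flavonoid. Stop after two rounds of clearly rising elution, as one sequence can soon take over.
3. Do about ten column rounds. Preclear on blank resin, bind to flavonoid resin, wash with twelve column volumes and elute with roughly 500 µM free ligand, solubility permitting. Wash harder once enrichment appears, and counter-select if nonspecific retention grows. Freeze some of every round, because reducing the eluting concentration can deplete good switches.
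4. Clone capture rounds five and seven and column rounds six, eight and ten into the 5′ UTR, shifting these to suit your enrichment curves. Presort for cells that express without ligand.
5. Measure about 100 individual clones per pool. Normalise GFP to a constitutive second colour, then divide the untreated value by the treated value.
6. Once capture hits repeat, give your remaining 2,000 or so slots to late column pools, **even if their median shows no regulation**. You need about 3/f clones for a 95% chance at a hit of frequency f, so this reaches roughly one in 670. Keep candidates with few reads.
7. Retransform outliers and check dose response and specificity. Test whether column hits anneal to your oligo, which tells you whether capture could have recovered them.
8. Vary each winner's closing stem in length and stability. This can improve regulation considerably without tightening binding.

The evidence is limited, and how often the column supplies the winner is unknown. Your goal, capacity and linker chemistry make it worth trying.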